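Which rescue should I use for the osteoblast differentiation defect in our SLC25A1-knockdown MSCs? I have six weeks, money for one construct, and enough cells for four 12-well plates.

Use shRNA-resistant SLC25A1 cDNA, because it tests whether the defect is on target whatever the mechanism.

1. In weeks 1 and 2, obtain an untagged lentiviral construct with a moderate promoter and a different marker from the shRNA. Use silent target-site mutations, or just the coding sequence if the hairpin targets the 3′ UTR.
2. In week 3, transduce control and knockdown cells with cDNA or empty vector, and confirm expression by blot.
3. In weeks 4 to 6, differentiate all four groups in triplicate, using one plate each for day 7 alkaline phosphatase, day 10 RNA and day 21 Alizarin Red.

Use the fourth plate to try 0 and 2 mM sodium acetate on control and knockdown cells. It probes the acetyl-CoA mechanism cheaply and is your fallback if cloning slips. A failure wouldn't rule that mechanism out, because acetyl-CoA from acetate doesn't always substitute for the citrate-derived supply.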